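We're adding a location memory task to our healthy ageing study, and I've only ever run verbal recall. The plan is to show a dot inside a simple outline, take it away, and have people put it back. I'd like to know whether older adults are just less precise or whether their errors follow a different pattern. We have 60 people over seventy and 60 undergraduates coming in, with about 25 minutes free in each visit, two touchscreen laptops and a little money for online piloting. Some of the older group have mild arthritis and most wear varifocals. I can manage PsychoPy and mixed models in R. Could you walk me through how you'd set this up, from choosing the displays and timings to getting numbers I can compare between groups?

I'd use a circle and measure bias and scatter separately. Remembered dots typically drift towards the diagonal of each quadrant, giving you a rough pattern to compare.

1. Show a circle about 15 cm across with a 4 mm high-contrast dot. Match physical sizes on both laptops, and test both groups on each.

2. Use 32 locations, with 16 angles avoiding the main axes at 40% and 75% of the radius. Repeat each four times in random order.

3. Present the dot for one second, mask for 250 ms, then leave two seconds blank. Redisplay the circle slightly shifted, so people can't just hold their gaze or finger on the spot. Allow untimed tapping, adjustment and confirmation.

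4. Start with six practice trials and 24 trials with the dot still visible, to measure visual and motor error. With breaks, the session should take about 22 minutes.

5. Offer everyone forearm support, and let varifocal wearers tilt the screen until the whole circle is clear. Pilot online with about 20 people, then in person with a few older volunteers, checking that the touchscreen registers their taps.

6. Save raw coordinates and calculate signed radial and angular errors. Count gross misses, say over a quarter of the diameter, separately. Each person's mean error at a location gives bias, and the spread around it gives imprecision.

7. In glmmTMB, model angular error as group * (sin(4*angle) + cos(4*angle)) + radius, with participant intercepts and slopes, and dispformula = ~ group * radius. Model radial error similarly, and check whether differences survive adjustment for visible-dot performance. These terms assume four attracting regions, which may be too few, and any bias they miss gets counted as imprecision. Plot each group's residuals by location, and if a pattern remains, fit location as a factor instead.

Stronger bias alone needn't mean a different strategy, because noisier memories should lean more on categories. Plot the groups' mean error arrows side by side: longer arrows in the same directions fit that account, while different directions suggest a different pattern. If you find the latter, follow up with denser sampling, or serial reproduction, where each response becomes the next person's target.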